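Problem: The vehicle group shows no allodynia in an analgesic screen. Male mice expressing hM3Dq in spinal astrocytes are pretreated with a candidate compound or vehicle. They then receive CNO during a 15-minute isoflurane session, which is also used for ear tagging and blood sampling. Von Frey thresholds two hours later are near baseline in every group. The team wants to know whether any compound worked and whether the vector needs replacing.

Calling the compounds protective, or the vector dead, would be premature, because allodynia may never have been induced. In rats, touch and movement during the first minutes of astrocyte Gq activation appear to favor stronger nociceptive synapses. Without that input, synapses tend to weaken, and waking later does not bring out hypersensitivity. Whether mice behave alike is uncertain, so check before screening again.

1. Move tagging and sampling to an earlier day. Do not simply shorten the anesthesia, since brief exposure is not known to be safe for this assay.
2. Inject habituated, awake mice intraperitoneally with CNO. Release them immediately and record activity for at least 15 minutes.
3. Run an anesthetized group alongside, with CNO-treated control-vector mice in both conditions.
4. Test at 1.5, 4.5, 24 and 48 hours. Subtract the mean control-vector change from baseline from the mean hM3Dq change, and compare conditions.

If only awake dosing lowers thresholds, repeat the screen that way. If neither does, examine receptor expression and CNO delivery before judging any compound.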